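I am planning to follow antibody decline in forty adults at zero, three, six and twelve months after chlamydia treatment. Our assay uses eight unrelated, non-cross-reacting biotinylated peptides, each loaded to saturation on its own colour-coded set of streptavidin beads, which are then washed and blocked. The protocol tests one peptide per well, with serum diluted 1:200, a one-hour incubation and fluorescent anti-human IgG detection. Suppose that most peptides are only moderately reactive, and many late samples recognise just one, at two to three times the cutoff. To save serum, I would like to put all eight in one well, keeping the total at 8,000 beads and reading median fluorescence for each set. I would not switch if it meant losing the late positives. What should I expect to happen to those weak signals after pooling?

Pooling cuts each peptide's beads from 8,000 to 8,000 / 8 = 1,000, assuming equal shares. That might suggest an eightfold loss of signal, which would erase the late positives. However, the instrument reports median fluorescence per bead, and each bead still carries the same saturating peptide load. Its brightness depends on how much antibody it captures.

That capture depends on affinity, incubation time and the free antibody concentration, which the beads themselves can draw down. If 8,000 beads remove little of the specific antibody, using 1,000 changes almost nothing. If they remove a substantial fraction, fewer beads share the supply and each becomes brighter. An eightfold gain is the theoretical ceiling, requiring nearly complete capture in both formats. A weak signal does not establish such depletion, because it could reflect either scarce, tightly binding antibody or more plentiful, loosely binding antibody. The one-hour incubation may also limit capture.

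Competition from the other seven sets could reverse this conclusion if they bound the same antibodies, but the peptides are unrelated and do not cross-react. Peptide exchange between sets should be negligible, since the beads are washed and blocked and biotin dissociates from streptavidin very slowly. Exhaustion of the detection antibody is also unlikely, especially in late samples recognising just one peptide, where total captured IgG should be no greater than in the original positive well.

Nor should counting or crowding cause losses. A thousand beads per set leaves ample numbers for a stable median after washing, while unchanged total bead surface and serum dilution should keep background similar.

The weak signals should therefore hold steady or rise, and pooling is the right plan, at the same dilution, volume and incubation time. Confidence that the late positives will survive is high, although the size of any gain is uncertain. Because a gain could vary between sera and distort the apparent decline, all four visits from each participant should be measured in the pooled format. The cutoff should also be re-established with negative sera in that format, since their low-level peptide binding might rise too.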